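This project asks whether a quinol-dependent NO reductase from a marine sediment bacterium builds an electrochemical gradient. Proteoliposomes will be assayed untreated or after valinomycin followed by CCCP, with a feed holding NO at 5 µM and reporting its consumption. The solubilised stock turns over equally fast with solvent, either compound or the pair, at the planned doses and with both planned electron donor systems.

The primary outcome will be the conventional ratio of consumption with both ionophores to consumption with solvent alone. That ratio understates coupling when valinomycin acts directly on the reductase, but the solubilised stock is indifferent to these additions. Both will therefore be used as planned. The feed also keeps all readings at one low NO concentration, so excess substrate is not a concern.

For each run, we will subtract enzyme-free NO loss from the steady consumption rate. We will calculate one ratio per independent reconstitution and report the mean and spread, without adjustment.

Measurements will be made with menadione/dithiothreitol and repeated with phenazine methosulfate/ascorbate, to exclude a gradient arising from donor chemistry. A non-electrogenic cytochrome c-dependent NO reductase, assayed under matched conditions, should show no acceleration.

A reproducible ratio around 2 that passes these controls will be taken as support for electrogenic turnover, without implying proton pumping. A ratio around 1 will be reported as consistent with electroneutrality and followed by direct measurement of membrane potential, since a rate-limiting step insensitive to the gradient could conceal charge transfer.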